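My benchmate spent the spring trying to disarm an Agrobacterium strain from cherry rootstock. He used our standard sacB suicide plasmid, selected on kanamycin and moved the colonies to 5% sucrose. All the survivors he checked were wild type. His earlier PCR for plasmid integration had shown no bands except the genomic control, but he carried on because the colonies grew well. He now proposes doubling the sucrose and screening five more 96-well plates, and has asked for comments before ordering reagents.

The proposal works on the second crossover, but nothing shows that the first took place. Cells that never acquired sacB will survive either sucrose concentration. He should plate the untouched parent on kanamycin and any alternative drugs, because native resistance would explain the healthy colonies. Even a dependable suicide plasmid can fail to integrate in a new strain.

I recommend spending the money on a donor that replicates, which should keep the homology available for many generations. Resistance alone will then say nothing about recombination, so marker placement matters most.

1. Put sacB, eforRed and a backbone resistance gene on a border-free pVS1 plasmid, all outside the homology arms.
2. Take about 1 kb from beyond each outermost T-DNA border for the arms. Between them, enclose spectinomycin resistance and sfGFP within one pair of directly repeated FRT sites.
3. Electroporate and try 100 µg/mL spectinomycin, allowing three days at 28°C.
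4. Raise about eight separate overnight liquid cultures with no antibiotic. Skipping this can leave too few cells free of plasmid.
5. Plate them on M9 plus spectinomycin and 10% sucrose, so that growth favors cells with the cassette but no backbone.
6. Restreak green, non-red colonies on that medium and let the color mature. Red reveals persisting backbone, which may be common among survivors when recombinants are rare.
7. Establish replacement by amplifying from outside both arms.
8. Bring in an unstable Flp plasmid and look for lost fluorescence and a smaller product. Then drop the antibiotics and replica-plate to show that this plasmid has gone.
9. Check the deletion and Ti plasmid integrity by genome sequencing. Confirm that only the parent makes galls, and assess DNA delivery independently with a reporter.

He will have to accept one FRT scar. Support for this route is still narrow and its yield is unknown, so he should genotype a first batch before deciding how much to order.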